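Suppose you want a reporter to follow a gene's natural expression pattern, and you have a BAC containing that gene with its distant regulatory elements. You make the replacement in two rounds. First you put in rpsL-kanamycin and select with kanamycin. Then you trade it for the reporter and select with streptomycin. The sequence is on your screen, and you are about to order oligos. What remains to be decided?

You must decide which way the cassette faces. You might think it cannot matter, since the cassette brings a promoter and leaves in round two. But bacteria must propagate that intermediate, and orientation can determine whether they do. At human transthyretin, face it against the gene, because the gene's own direction fails. Nobody knows why, and one locus makes no general rule. Without a precedent, build both, retransform, and keep whichever holds its digest and streptomycin sensitivity after regrowth. Only the reporter has to face the gene's way.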